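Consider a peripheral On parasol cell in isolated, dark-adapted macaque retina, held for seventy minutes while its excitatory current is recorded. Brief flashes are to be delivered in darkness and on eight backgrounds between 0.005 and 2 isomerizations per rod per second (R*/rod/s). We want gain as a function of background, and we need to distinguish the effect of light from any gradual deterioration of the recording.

Define gain as the response, minus its preflash baseline, divided by flash strength f. On a background I where responses are linear, measured gain at time t is

M(I,t) = d(t)G(I),

where G is true gain and d describes drift, starting at one.

In darkness, a circuit nonlinearity suppresses weak responses. Represent it by a factor s, below one, which depends on f and light history h:

M(0,t) = d(t)s(f,h)Gmax.

A late dark measurement divided by the first therefore equals d(t) × s(late)/s(first). One ratio contains two unknowns. Exposure appears to raise s even with negligible bleaching, so it can cancel rundown or make a steady cell look unstable. Its size and recovery time are poorly quantified, so neither a correction nor a short wait is dependable.

Dim light relieves the suppression. The corresponding ratio on a fixed dim background equals d(t) alone, which leads to this procedure.

1. In fresh tissue, confirm sensitivity and collect every dark response, at several strengths, before any background.
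2. Immediately measure gain near 0.05 R*/rod/s. This level is a practical convention based on few cells, so check that responses scale with f.
3. Alternate test backgrounds with this reference, using 10 ms flashes once per second. Hold reference flashes constant, and scale test flashes for similar, unsaturated responses.
4. Wait for gain to settle, especially after brighter levels. Maintained activity can keep changing much longer.
5. Exclude periods when the reference ratio departs persistently from one by more than trial variability explains.
6. Report gain relative to the reference. For dark normalization, use only the initial block and specify f. Because s is below one, the dimmest backgrounds may give values just above one.
7. Fit G = Gmax/(1 + I/I0) with both parameters free. Expect the gain-halving background I0 to be roughly 0.1 R*/rod/s.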